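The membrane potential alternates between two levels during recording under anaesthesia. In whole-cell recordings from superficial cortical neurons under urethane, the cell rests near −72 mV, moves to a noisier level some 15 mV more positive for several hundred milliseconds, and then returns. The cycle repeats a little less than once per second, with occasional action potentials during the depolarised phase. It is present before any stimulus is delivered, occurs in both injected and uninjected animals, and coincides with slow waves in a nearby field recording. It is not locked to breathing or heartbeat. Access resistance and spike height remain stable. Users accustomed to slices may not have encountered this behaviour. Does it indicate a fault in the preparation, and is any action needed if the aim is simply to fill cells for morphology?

No, the preparation is behaving normally, and no corrective action is needed. These are cortical up and down states, the intracellular counterpart of the slow oscillation seen under urethane and in slow-wave sleep. The local network alternates between near silence, when the cell sits at rest, and bouts of recurrent synaptic activity, which produce the noisy depolarisation and occasional spikes. Slices in standard solutions usually lack this pattern because much of the connectivity has been cut and excitability is low.

The frequency, amplitude and agreement with the field recording are all typical. Stable access and spike height indicate a healthy recording, and the absence of locking to breathing or heartbeat argues against movement. The oscillation does not interfere with filling, so anaesthesia should not be deepened to suppress it. Depth should still be judged by the usual reflex and breathing checks.

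For morphology, include 0.2 to 0.5% biocytin in the internal solution and hold the cell for about 10 to 20 minutes, or longer if the distant axon matters. Diffusion is generally sufficient when access is good. Withdraw the pipette slowly along its axis so that the membrane reseals and the soma stays in place. Keeping positive pressure low near the target and limiting the number of attempts reduces background staining from spilled biocytin.

Afterwards, perfuse with 4% paraformaldehyde, postfix overnight and develop with labelled streptavidin or an avidin-peroxidase method. If several cells are filled in one animal, space them a few hundred micrometres apart and note each position and depth so that they can be identified in the sections.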